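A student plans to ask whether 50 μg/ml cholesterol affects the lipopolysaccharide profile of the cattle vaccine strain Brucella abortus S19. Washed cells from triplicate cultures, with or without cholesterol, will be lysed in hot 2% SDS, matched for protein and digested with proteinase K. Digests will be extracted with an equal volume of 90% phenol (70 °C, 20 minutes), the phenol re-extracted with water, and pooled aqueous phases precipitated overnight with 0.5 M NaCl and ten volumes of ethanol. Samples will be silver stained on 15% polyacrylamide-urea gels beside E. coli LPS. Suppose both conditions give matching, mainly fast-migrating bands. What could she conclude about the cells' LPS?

Let's follow the LPS through the tubes before we read the gel. S19 is a smooth strain, so we expect plenty of molecules carrying O-chain, which should run as a slower smear or ladder. Mainly fast-migrating material is therefore already a surprise.

Could the preparation have altered or lost something? Twenty minutes in phenol at 70 °C is unlikely to cut off O-chains, and salt with ten volumes of ethanol should precipitate LPS well. The phase separation is the real concern. We keep the water because that is where enterobacterial LPS goes, but Brucella O-chain is a polymer of N-formylperosamine, an unusually hydrophobic sugar, and its smooth LPS goes mainly into the phenol. Re-extracting with water won't overcome that preference, and proteinase K won't remove it, because it belongs to the LPS itself. So we have probably discarded most of the molecules we wanted to compare.

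What remains in the water is a minority fraction, probably enriched in rough or short-chain LPS, and that would give fast bands in both conditions. Treating the samples identically doesn't rescue us, because even a large change in O-chain amount or length could be sitting in the discarded phase. The E. coli lane shows only that the gel and stain work. Brucella O-chain also responds poorly to periodate-based silver staining, which would further favour the fast, core-rich bands.

She can conclude only that the stainable material recovered in the aqueous phase looks similar. She cannot conclude that cholesterol leaves the cells' LPS unchanged, or that the cells are rough. We'd have her run the proteinase K digests directly, or precipitate the phenol phase with cold methanol containing sodium acetate and run it beside the aqueous fraction, then immunoblot with an antibody to Brucella O-chain.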